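Can collagen still be measured after digestion with collagenase? Apparently so. I have been reading about basement membranes, the protein sheets beneath tissues, which are dissolved with this enzyme for mass spectrometry. Collagen IV remains a leading signal, probably because its resistant ends are readily detected. Wrecking a specimen need not wreck the part an instrument sees.

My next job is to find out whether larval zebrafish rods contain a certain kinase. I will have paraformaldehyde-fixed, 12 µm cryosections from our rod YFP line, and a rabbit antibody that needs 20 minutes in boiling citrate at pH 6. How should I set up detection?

I too have a harsh step that I might trust to erase something, though detection needs only a durable remnant. The boil is my collagenase, and YFP my collagen. Here, however, survival would hurt: with a 488 secondary, I could credit the kinase with a rod signal that was entirely reporter.

Boiling can quench GFP in these sections, yet rod YFP and DsRed can withstand both that and lithium borohydride bleaching. Nobody knows why, and labs' results differ. I will therefore image unstained sections before and after boiling, at my staining exposure, beside a boiled non-transgenic sibling. Unless YFP drops to that background, I will keep green as my rod marker and detect the kinase in far-red, with a no-primary control from the same line.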